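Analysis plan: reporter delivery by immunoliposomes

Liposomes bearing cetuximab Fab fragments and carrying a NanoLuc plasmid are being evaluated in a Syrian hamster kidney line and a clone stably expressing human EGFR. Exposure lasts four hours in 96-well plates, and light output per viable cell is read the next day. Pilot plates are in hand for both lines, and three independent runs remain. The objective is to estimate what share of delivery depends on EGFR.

Background will be measured within each line by receptor blockade. Parental cells will not be presumed EGFR-negative, because cetuximab's failure to bind mouse EGFR does not exclude binding in hamster. A hamster contribution on the order of 1% would barely alter the clone's corrected signal but could greatly inflate estimated nonspecific delivery. Evidence for that contribution is narrow, and liposomes may be stickier, so we will measure it directly.

Both lines will receive vehicle, liposomes, or liposomes plus free cetuximab, present from one hour before dosing onward. We will titrate around 80 µg/mL and use a concentration on the inhibition plateau.

Vehicle-subtracted readings will be designated U without blocker and B with it. The primary outcome is (U − B)/U in the clone, calculated per run. We will also report U − B and B for both lines.

Valid runs must show no inhibition by an isotype antibody and blocked readings approaching those of irrelevant-Fab liposomes. Consistently positive parental U − B, together with cetuximab staining, will be reported as probable delivery through hamster EGFR, pending knockout.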